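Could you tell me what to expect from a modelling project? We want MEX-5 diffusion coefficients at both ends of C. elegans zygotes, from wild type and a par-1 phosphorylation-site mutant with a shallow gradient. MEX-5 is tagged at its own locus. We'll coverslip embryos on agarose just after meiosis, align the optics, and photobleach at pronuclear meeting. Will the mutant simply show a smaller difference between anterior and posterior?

Many people would ask whether overexpression distorts the mobility, but tagging the endogenous gene takes care of that.

My concern is that the specimens will be organizing themselves under a load that your preparation imposes. A normal control can make such a load look harmless, while a compromised system responds to it, possibly because it has no second mechanism to fall back on. The difference between them then includes a response to handling.

Here the load is the coverslip, which flattens embryos even on a soft pad, and yours will bear it throughout polarity establishment. Wild type should be fine. The mutant may well show a smaller difference, but it could also vary erratically between embryos, and your model would attribute all of that to altered PAR-1. I can't say whether the mean would rise or fall. Variability after early compression is a practical observation from a single mutant, and its extension to diffusion coefficients is my inference.

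So let the embryos polarize inside their mothers, and choose them by their stage when compression starts. Align the optics and make the 2% pad beforehand. Dissect in M9, mount at once, and record the delay between lowering the coverslip and staging in transmitted light. The maternal pronucleus must already have been moving toward the paternal one at mounting, since an embryo with two visible pronuclei may still be too young. Reject younger or doubtful embryos of either genotype, and bleach the rest at meeting. Then plot your coefficients against mounting stage. If the youngest accepted mutants are shifted or more scattered, set a later cutoff for both strains and confirm it with fresh embryos.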